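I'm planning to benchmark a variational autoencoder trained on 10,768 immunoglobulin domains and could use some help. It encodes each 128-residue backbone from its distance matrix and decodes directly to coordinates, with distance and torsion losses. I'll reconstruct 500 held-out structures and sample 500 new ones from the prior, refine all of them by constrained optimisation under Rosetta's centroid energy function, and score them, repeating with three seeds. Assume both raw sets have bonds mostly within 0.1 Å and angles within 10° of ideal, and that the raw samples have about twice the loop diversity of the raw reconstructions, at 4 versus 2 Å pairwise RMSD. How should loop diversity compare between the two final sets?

The step that could alter the comparison is refinement, since an energy function can pull different loops towards similar conformations. For that to erase your difference, it would have to move the sampled loops by ångströms, as might happen if the raw chains were badly broken or the optimisation were unrestrained.

Your chains are already close to valid geometry. Bond errors within 0.1 Å and angle errors within 10° can be absorbed by local adjustments, and the constraints keep those from propagating along the chain. I would expect movements of roughly a few tenths of an ångström. Even independent shifts of 0.5 Å in every structure would, adding in quadrature, only take a pairwise RMSD of 2 Å to about 2.1 Å, and would barely change 4 Å. Both sets also go through the same protocol, so any mild smoothing acts on both.

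The refined samples should therefore remain about twice as diverse in their loops as the refined reconstructions, at roughly 4 versus 2 Å pairwise RMSD.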